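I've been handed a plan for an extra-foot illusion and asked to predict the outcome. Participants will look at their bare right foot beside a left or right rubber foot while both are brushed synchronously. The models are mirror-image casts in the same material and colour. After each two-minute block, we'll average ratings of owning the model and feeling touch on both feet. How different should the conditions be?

The obvious objection is that one model might look more lifelike, but matched casts take care of that.

What bothers me is adding together judgements that may obey different rules. A change confined to one gets spread over both and looks feeble. I remember that the protein DLC1 can shut down Rho signalling at a cell's bottom membrane while a whole-cell measurement shows no loss.

Ownership could be my bottom membrane, with double touch as the rest of the cell. I'd then expect a small, possibly nonsignificant drop with the left model, and we might wrongly report that people accept either foot equally.

For hands, with the real one visible, a wrong-sided model reduces ownership while touch on both can stay about as strong. That rests on little evidence, and I can only suspect it for feet. I'll make side-neutral ownership ratings the primary outcome and test their paired differences. In a pilot, I'll plot touch separately: if feet behave like hands, it should stay high while ownership falls.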